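A purification tag can sit almost harmlessly on an intact DNA-binding protein, yet weaken binding severalfold once a domain is deleted. It probably blocks a secondary surface on which the shortened protein depends, so the missing domain looks more important than it is.

A capture tag built into a light-activated probe can likewise obscure which RNA the probe recognises. The tag or its linker probably clings to unrelated RNAs, raising the background. In both cases, the label helps decide what its carrier touches.

**Worked case**

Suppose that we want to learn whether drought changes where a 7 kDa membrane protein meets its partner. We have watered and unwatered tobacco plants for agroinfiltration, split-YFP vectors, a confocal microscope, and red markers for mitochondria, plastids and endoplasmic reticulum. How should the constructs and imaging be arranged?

Here the labels are fragments of about 18 and 9 kDa, and the vulnerable surface is the small protein's targeting signal. If a fragment bars entry to the organelle favoured during drought, a real relocation could be scored as no change. Because the fragments produce the signal, they cannot be omitted and must be varied instead.

Reciprocal pairings can both fluoresce and still mark different organelles, probably through such masking. Image both against all three markers, giving six mixes per watering regime, plus controls. Test each terminus of the small protein, and titrate from a total OD600 of 0.3. Compare watered and dry plants within each configuration, and report any disagreement among configurations.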